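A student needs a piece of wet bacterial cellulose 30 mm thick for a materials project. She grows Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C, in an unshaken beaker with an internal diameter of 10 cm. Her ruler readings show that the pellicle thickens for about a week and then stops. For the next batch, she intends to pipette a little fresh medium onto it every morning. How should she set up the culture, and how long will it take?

A floating pellicle grows heavier as it thickens, until even 1 mm of added medium can submerge it. A new pellicle then forms above it. Gentle feeding alone is therefore likely to yield a stack of unbonded sheets, and the first pellicle needs an anchor.

Hang woven stainless steel mesh from the rim, rigid and level, and add inoculated medium until the meniscus meets it. Choose an aperture near 1 mm, because the cellulose must grow into the openings. Mesh of about 0.2 mm gives no attachment, whereas 2 mm mesh grips so firmly that more is lost at harvest. These sizes rest on limited, qualitative evidence, so check neighbouring ones if conditions differ.

Once the pellicle has formed, feed about 1 mm daily from above, leaving the mesh in place. The volume in millilitres is 0.1 times the internal cross-sectional area in square centimetres, here about 8 mL. Expect slightly under 1 mm of growth daily, and allow roughly five weeks and ample headspace. Finally, peel, wash and cut the slab vertically to confirm that its layers are bonded.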